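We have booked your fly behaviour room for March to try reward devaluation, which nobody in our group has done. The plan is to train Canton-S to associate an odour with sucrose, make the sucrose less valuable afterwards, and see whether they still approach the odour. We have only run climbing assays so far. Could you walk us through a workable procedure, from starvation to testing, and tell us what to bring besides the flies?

I would devalue the sucrose by briefly giving it again without odour, a few hours after training, in agar vials like those used for starvation. The setting matters, because sucrose given in the T-maze or with a new odour can leave the memory intact. Why is unclear, so check any other container against vials. Spend your first week getting ordinary memory scores of 0.3 or better.

Starve groups of 60 to 100 flies, aged 3 to 7 days, for 18 to 22 hours on 1% agar. Work at 23 to 25°C and 60 to 70% humidity. Start with 3-octanol and 4-methylcyclohexanol at about 1:1000 in mineral oil, adjusting until naive flies split evenly. Give one odour for 2 minutes with blank paper, 30 seconds of air, then the other for 2 minutes with dried sucrose paper.

After 3 hours on agar, flip them into agar vials lined with dried sucrose or blank paper for 5 minutes, away from the odours, then resume starvation. Test next day for 2 minutes in a dark T-maze. Score flies choosing the rewarded odour minus those choosing the other, divided by the total. Two groups with opposite odours rewarded average to one replicate, and you will need 12 to 16 per condition.

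To exclude satiety, include a group given 5 minutes of ordinary food and check sugar preference at testing.

Bring sucrose, filter paper, agar vials, odorants, oil, pipettes, a funnel, timers and collection tubes, and confirm that the booking includes mazes and training tubes. Dry papers soaked in saturated sucrose overnight, and avoid anaesthesia from starvation onwards.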